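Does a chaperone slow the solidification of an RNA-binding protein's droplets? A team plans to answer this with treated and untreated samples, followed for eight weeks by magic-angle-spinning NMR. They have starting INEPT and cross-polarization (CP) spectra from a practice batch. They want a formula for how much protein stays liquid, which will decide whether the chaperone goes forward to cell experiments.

Correct INEPT areas for relaxation before comparing liquid populations, and give CP its own time course. The reason follows from how the signal is made.

Begin with N mobile molecules. During the total proton transfer delay tH, a fraction exp(−tH/T2H) of their magnetization survives. During the total carbon delay tC, a further fraction exp(−tC/T2C) survives, where each T2 is a transverse relaxation time. The area is therefore approximately

A ∝ N × f, with f = exp(−tH/T2H − tC/T2C).

Relative to the first measurement,

N/N₀ ≈ (A/A₀) × (f₀/f).

Raw area tracks population only if f stays constant. Over weeks, however, INEPT can grow and sharpen despite accumulated solid, probably because the remaining liquid protein tumbles faster and raises f. A chaperone could thus appear protective merely by changing motion.

To apply this result, treat both samples as follows.

1. Acquire both spectra immediately after packing and repeatedly through day two. Solid can form within hours, so the first point is no solid-free blank.
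2. Fit the two initial slopes independently. They may not balance, possibly because protein with intermediate motion escapes both experiments.
3. Continue through week eight even if CP levels off. Use an INEPT curve that permits a shallow dip and continued growth, allowing about 10% error between sessions.
4. Measure integrals, linewidths, T2H and T2C at each age, and calculate N/N₀. Narrowing and newly resolved J multiplets support faster motion.
5. Run gels on supernatants from parallel aged samples. Fragments suggest proteolysis, and a growing intact band suggests dissolution. Confirm that droplets survive.
6. Match geometry and agarose content, since a bulk phase may show slower CP growth, little dip and a weaker rise.

Reports from different labs are mixed, and droplets that solidify throughout or are protected by RNA may behave otherwise. Establish the untreated sample's curves before judging the chaperone.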